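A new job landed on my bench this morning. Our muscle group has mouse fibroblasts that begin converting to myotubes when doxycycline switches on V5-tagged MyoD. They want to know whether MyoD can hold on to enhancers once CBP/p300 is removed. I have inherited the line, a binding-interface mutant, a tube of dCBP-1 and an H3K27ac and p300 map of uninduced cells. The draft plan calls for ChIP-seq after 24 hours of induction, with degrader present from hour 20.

I should set the doxycycline dose for each arm by the amount of nuclear MyoD it produces. Removing CBP/p300, even for four hours, can increase expression from an inducible construct. Until sites saturate, ChIP signal is roughly the amount of protein times how well each molecule binds, so twice the MyoD binding half as well would look like no effect. Spike-in chromatin, tight replicates and a clean p300 knockdown would all fail to expose that.

The increase rests on evidence from a single cell line, and masking has been reasoned out rather than shown directly. I therefore need my own measurements and cannot borrow a dose.

First, I will run the exact 24-hour schedule with and without degrader and blot nuclear extracts for V5, staying within the linear range and normalising to total protein. If the levels match, one dose will do.

Second, if they differ, I will run a doxycycline series with degrader and pick the concentration that reproduces the vehicle level, preferably close to native MyoD in myoblasts. The mutant gets its own series, since it may need a very different dose. Dividing peaks by band intensity is no shortcut, as binding can be cooperative or saturable.

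Third, I will do the ChIP at those doses and save cells from the same batch to confirm equal V5 and loss of CBP/p300.

Fourth, I will use the uninduced map to split sites into p300-rich and p300-poor groups and compare signal within each. Counting peaks could fool me, because a protein that loses its preferred sites may scatter over many more.

Fifth, I will seek agreement from a catalytic inhibitor, or from the mutant if it truly fails to bind CBP/p300, again checking abundance.

If occupancy falls at matched MyoD, that supports dependence. If it holds despite verified depletion, I can call CBP/p300 largely dispensable for keeping MyoD bound over those four hours.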